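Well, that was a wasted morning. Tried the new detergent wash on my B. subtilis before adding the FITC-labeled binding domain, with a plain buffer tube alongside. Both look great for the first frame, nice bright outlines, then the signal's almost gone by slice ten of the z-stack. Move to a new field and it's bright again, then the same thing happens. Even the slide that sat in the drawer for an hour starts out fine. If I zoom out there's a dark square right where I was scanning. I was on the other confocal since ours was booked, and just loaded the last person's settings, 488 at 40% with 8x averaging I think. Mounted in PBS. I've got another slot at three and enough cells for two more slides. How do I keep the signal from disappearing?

Turn the laser down, because that dark square is photobleaching. FITC in PBS fades quickly, and 40% with 8x averaging is a heavy dose. Both preparations start bright, so the morning did show that binding survives your detergent wash.

At three, start with the 488 at 1 to 2%, no averaging or 2x at most, and a dwell time around 1 µs. Raise detector gain before power, and open the pinhole to 1.5 Airy units if needed. The cells are only about a micron thick, so seven slices at 0.3 µm should cover them. Focus by transmitted light, then capture a neighboring field.

If you can borrow a nonsetting antifade such as Vectashield or SlowFade, use it on one slide and check that the outlines survive, since glycerol mountants can disturb unfixed cells. Otherwise, PBS at about pH 8 makes FITC a little brighter. Use the same mountant for the final detergent and buffer comparison.

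Tune the settings on this morning's slides if they haven't dried out, and test the antifade on those cells if you can, saving both fresh preparations. Scan one plane twenty times and aim for less than 10% loss. If it still fades, take single midplane images, which are enough to compare outlines, and label the next batch with Alexa Fluor 488.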